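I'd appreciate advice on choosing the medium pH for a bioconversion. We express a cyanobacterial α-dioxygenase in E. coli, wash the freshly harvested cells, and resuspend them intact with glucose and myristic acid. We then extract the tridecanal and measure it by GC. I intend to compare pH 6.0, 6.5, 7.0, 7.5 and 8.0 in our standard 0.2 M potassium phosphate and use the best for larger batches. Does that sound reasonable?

Yes, go ahead with phosphate. It becomes a concern when an α-dioxygenase is directly exposed to the buffer, as in a purified enzyme assay, where it can depress activity and misshape a pH curve. Your enzyme is inside intact cells. These can convert fatty acids in 0.2 M phosphate, probably because they regulate their internal phosphate, so an ordinary screen will answer your question.

1. Blend 0.2 M monobasic and dibasic potassium phosphate to reach your five pH values, measuring at the incubation temperature. Phosphate covers this interval adequately.
2. Divide a single harvest among the conditions so that expression is the same throughout. Wash each portion in its assigned buffer and resuspend to equal cell density.
3. Set up three vessels per condition with identical glucose, liquid volume and headspace. Close them to limit aldehyde loss, leave plenty of air, and shake them equally, since the reaction needs oxygen.
4. Start each with the same amount of myristic acid from one stock. Include empty-vector cells and a cell-free blank to reveal background.
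5. Sample at a few early times and at your intended batch endpoint. Extract the whole suspension with an internal standard, because the product can associate with cells, and quantify it against a tridecanal calibration.
6. Measure the final pH, as glucose metabolism can acidify the medium. If it has drifted appreciably, lower the cell density or adjust the pH during incubation.
7. Plot mean product and its scatter against pH. Choose the condition with the best endpoint yield, favoring the middle of any plateau, and confirm it with an independent culture before scaling up.

Describe the result as the best medium pH for this whole-cell conversion. It reflects substrate uptake, solubility and cell health along with catalysis, and that combination is what your larger batches will depend on.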